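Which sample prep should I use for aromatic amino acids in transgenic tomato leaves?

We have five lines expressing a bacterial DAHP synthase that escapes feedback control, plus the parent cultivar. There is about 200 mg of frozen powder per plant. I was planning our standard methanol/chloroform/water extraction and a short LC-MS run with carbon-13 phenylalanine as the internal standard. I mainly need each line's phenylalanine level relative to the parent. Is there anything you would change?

Replace the water with pH 10 buffer, and keep the extract alkaline until injection. Lines like yours can accumulate arogenate, and roughly half of it becomes phenylalanine in an unbuffered partition. The parent should have little, so your fold changes would be exaggerated. Your carbon-13 standard follows losses and cannot detect this gain.

Leave 30–40 mg of powder on ice for an hour in 400 µL of 2:1 methanol:chloroform with your standard. Spin at 20,000 × g for 5 minutes at 4 °C. Combine 175 µL of supernatant, 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. Vortex for 5 minutes, spin again, and freeze-dry up to 250 µL of the top phase. Reconstitute in 100 µL of 80% methanol containing 1 mM NaOH.

Make sure your run resolves the two compounds, as zwitterionic HILIC does, because arogenate also becomes phenylalanine ions in the spectrometer. Count only the peak matching your standard's retention time.

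How large the error is in tomato is uncertain. Prepare a parallel aliquot with water and no NaOH, and look for higher phenylalanine alongside lower arogenate.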